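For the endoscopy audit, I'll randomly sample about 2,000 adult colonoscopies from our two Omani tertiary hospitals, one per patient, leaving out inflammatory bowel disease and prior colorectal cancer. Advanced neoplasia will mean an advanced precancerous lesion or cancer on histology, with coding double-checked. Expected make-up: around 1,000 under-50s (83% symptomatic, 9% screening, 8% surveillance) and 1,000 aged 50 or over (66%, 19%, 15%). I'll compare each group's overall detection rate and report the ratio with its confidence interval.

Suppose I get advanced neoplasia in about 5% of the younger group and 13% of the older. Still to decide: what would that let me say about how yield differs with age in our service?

Your groups differ in indication, so it is worth checking whether that alone could produce an eight-point gap. The older group has 17 percentage points fewer symptomatic procedures, replaced by ten of screening and seven of surveillance. Even if those indications yielded ten points more than symptomatic procedures, the shift would add only 1.7 points. Explaining the whole gap would require a difference of about 47 points, which is incompatible with a 5% overall yield in younger patients, 17% of whom have those indications. If screening yields less than symptomatic investigation, the mix may instead slightly hide the age difference.

Nor are you short of events. About 50 cases against 130 gives a ratio of 2.6, with a rough 95% confidence interval of 1.9 to 3.6. The absolute difference is eight points, with an interval of roughly 5.5 to 10.5.

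You could say that, among eligible patients having colonoscopy at your two hospitals, advanced neoplasia is found about 2.6 times as often in those aged 50 or over, or in about one procedure in eight against one in twenty. Differences in the broad indication mix cannot plausibly account for that, and a table by indication would show readers so. These are yields among people referred and examined, so present them as describing your service, without extending them to population prevalence or a screening start age.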